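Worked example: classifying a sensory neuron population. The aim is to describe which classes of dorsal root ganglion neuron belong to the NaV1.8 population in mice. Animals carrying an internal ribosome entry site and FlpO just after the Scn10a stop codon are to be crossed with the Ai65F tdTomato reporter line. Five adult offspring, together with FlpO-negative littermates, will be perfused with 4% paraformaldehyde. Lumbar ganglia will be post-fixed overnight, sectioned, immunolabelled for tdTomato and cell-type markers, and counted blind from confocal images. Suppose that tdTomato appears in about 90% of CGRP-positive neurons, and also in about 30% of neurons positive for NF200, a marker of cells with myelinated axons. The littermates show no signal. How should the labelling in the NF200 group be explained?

The internal ribosome entry site allows FlpO to be translated from the Scn10a transcript while leaving the NaV1.8 coding sequence intact. FlpO removes an FRT-flanked stop cassette in Ai65F, switching on tdTomato permanently. A red neuron has therefore expressed the recombinase at some point in its history.

Could the NF200 labelling merely reflect transient or misplaced recombinase activity? For that to explain it, adult myelinated neurons would have to be largely devoid of NaV1.8, and they are not. Many Aδ nociceptors and some Aβ neurons express the channel, so roughly a third is a reasonable share. Expression from the native locus also makes ectopic activity unlikely, and the blank littermates exclude reporter leak and background staining. Labelling of 90% of CGRP neurons indicates efficient recombination, and any missed cells would lower the NF200 figure. A few neurons marked only during development could shift the percentage, but would not change which classes are represented.

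The labelling is best explained by a real myelinated component of the NaV1.8 population. NF200 indicates axon type and does not separate touch neurons from nociceptors. It also overlaps with CGRP, so many labelled NF200 cells will be peptidergic A-fibre nociceptors belonging to both groups. The unlabelled 70% should consist mainly of proprioceptors and low-threshold mechanoreceptors.

The NaV1.8 population thus includes most peptidergic neurons and a substantial minority of myelinated neurons, extending beyond unmyelinated C-fibre cells.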